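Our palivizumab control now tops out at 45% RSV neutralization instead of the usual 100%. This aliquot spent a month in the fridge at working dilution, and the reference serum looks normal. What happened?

Most likely the aliquot lost activity, since dilute antibody adsorbs to tube walls and can aggregate or become contaminated. Your normal reference serum suggests the cells, virus and readout are fine.

Run a fresh dilution from concentrated stock beside the old aliquot and reference serum, starting around 50 µg/mL with threefold steps.

1. If only the fresh dilution reaches 100%, discard the old aliquot.
2. If both fail, check the dilution arithmetic and try another vial or lot.
3. If new antibody also plateaus, return to an earlier virus passage and sequence F, because polyclonal serum can mask a palivizumab-resistant subpopulation.

Make working dilutions on the day in protein-containing medium, using low-binding tubes, and repeat any runs that required this control to pass.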